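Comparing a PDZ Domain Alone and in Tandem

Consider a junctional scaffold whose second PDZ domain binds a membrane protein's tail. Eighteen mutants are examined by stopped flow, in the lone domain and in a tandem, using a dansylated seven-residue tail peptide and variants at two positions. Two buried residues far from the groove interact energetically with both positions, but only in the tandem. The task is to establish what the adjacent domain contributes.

Assigning these interactions to the adjacent domain requires a second peptide length. Couplings reflect ligand and label as well as protein, and extension can erase prominent ones until the two maps look much alike. Neither preserved affinity nor agreement between peptide positions guards against this.

Prepare a native tail of about sixteen residues with the same substitutions. In both constructs, remeasure wild type, the two candidates and several near-zero sites. Obtain Kd from koff/kon, pairing phases from one conformation and recording the choice.

Compute RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w and pl denote protein mutant, ligand mutant, wild-type pair and double mutant. Negative values here indicate synergistic weakening. Subtract lone-domain from tandem values at each length, with replicated cycles and propagated errors. Gaps under roughly 0.2–0.3 kcal/mol carry little weight.

A surviving gap supports a contribution from the neighbor, whereas a lost one describes only the short complex. This behavior has been little surveyed, so neither outcome should be presumed. Relocating the dansyl group tests whether dye placement explains a change.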